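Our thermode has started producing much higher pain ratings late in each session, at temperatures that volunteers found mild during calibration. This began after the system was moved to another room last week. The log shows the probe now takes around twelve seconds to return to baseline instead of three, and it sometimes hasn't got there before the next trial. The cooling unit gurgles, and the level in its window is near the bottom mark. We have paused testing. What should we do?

The cooling loop is most likely low on coolant and drawing in air, probably after a spill or a loosened connection during the move. The probe then cools slowly and keeps the skin warm between trials, which builds sensitisation and would explain the late rise in ratings. Stay paused, because prolonged heat can burn at otherwise safe temperatures.

With the unit off and unplugged, check the hoses, couplings and the surface underneath for leaks, and look for kinks or connectors that aren't fully seated. If it is dry, top up with the coolant specified in the manual and follow the bleeding procedure. This usually involves running the pump until the bubbles clear and topping up again. Make sure the fan runs, the filter is clean and the vents have the recommended clearance, since a cramped or warmer room could be contributing.

Next, run a full session's sequence with nobody attached, using your highest temperatures and shortest intervals. A brief test could miss a fault that builds with time. The probe should return to baseline in about three seconds through to the last trial. Verify baseline and peak temperatures with an independent surface thermocouple, and recheck the coolant level the next morning. If the level falls, the gurgling persists or cooling stays slow, send the logs to the manufacturer and keep it out of use, as it may have a leak or a failing pump or Peltier element.

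Meanwhile, contact everyone tested since the move to ask about lasting redness, tenderness or blistering, and arrange medical advice for anyone affected. Tell the study lead and check your ethics committee's reporting requirements. Save the logs and flag those sessions for probable exclusion, since sensitisation can carry over into trials that look normal.

Once it passes, try a session on a consenting lab member. Add a coolant check to the daily setup and, if the software allows, make each trial wait for baseline and abort if recovery is slow.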